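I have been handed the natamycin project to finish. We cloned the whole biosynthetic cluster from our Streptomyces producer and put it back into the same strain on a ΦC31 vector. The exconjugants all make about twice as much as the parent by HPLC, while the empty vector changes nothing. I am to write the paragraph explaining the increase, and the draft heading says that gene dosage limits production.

Can I defend that heading? The construct added a copy, but it also put the cluster somewhere new. One relocated copy can yield as much as two copies, or give no gain at all. Neither consistent clones nor a neat doubling distinguishes these cases, and the empty vector covers only the backbone and site disruption.

Above all, I need a strain whose only cluster sits at the integration site. I will delete the native cluster, including the regulatory and resistance genes our construct carries, confirm that production stops, and integrate the construct. After verifying copy number and location, I will ferment several independent clones of each type beside the parent.

I will call the empty-vector titer E, the relocated titer R and the two-copy titer D. If R matches E and D exceeds both, dosage is supported. If R matches D, relocation suffices, though precursors might cap both. Anything between suggests that both contribute.

Evidence for position effects in native producers is thin and differs between labs, so our strain needs its own test. Meanwhile, I will write that copy number, location or both could explain the gain.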